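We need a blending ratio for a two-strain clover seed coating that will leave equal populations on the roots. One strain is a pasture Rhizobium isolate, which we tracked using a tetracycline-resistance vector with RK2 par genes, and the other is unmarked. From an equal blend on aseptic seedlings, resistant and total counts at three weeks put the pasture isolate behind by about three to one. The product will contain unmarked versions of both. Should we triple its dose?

Hold off, because your blend may already be balanced. Wild rhizobia can lose such vectors, and loss from half the cells would produce that entire gap. Raise seedlings with only the marked isolate for three weeks, recover colonies without tetracycline, and patch at least 100 to find the resistant fraction, r. If loss appears, identify the blend's sensitive colonies by strain-specific PCR, or estimate the isolate as resistant count divided by r and its partner as the remainder. Change the dose only for an imbalance that survives this check, then test the new blend.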